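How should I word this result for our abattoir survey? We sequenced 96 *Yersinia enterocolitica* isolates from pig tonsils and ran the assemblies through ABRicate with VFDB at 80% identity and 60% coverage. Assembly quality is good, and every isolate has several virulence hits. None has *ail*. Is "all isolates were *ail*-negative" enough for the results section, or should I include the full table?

For now, write that carriage is undetermined. Those settings can miss *ail* in every *Y. enterocolitica* carrier while finding other virulence genes and even *Y. pseudotuberculosis ail*. The likely, though unproven, cause is a database reference from another species that falls below your identity cutoff. Database versions may differ, so run a known *ail*-positive *Y. enterocolitica* genome with identical settings. If it gives no hit, your negatives are uninformative. Then annotate your assemblies with Bakta, align the candidates to *Y. enterocolitica ail* to exclude relatives such as *ompX*, and report the confirmed count.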